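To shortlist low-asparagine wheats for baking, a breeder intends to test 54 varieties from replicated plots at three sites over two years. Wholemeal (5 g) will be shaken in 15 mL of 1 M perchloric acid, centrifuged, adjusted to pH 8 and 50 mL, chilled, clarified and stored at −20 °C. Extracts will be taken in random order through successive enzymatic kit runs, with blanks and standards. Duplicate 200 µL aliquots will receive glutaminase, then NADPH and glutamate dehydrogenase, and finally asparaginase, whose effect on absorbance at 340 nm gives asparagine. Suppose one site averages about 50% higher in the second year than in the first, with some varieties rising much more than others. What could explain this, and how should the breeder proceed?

Free asparagine in wheat responds strongly to growing conditions, but it is worth checking whether the comparison itself could produce your rise.

A three-enzyme assay can vary between runs. To explain this pattern, though, it would need an error of about 50% that fell selectively on one site's second-year samples. Random order spreads run effects across sites and varieties, and blanks and standards would expose a shift that large. Even if the years were assayed separately, a calibration or storage difference should affect the other two sites as well. Ordinary drift of a few percent could swap close rankings, but little more.

The extracts also contain glutamine and ammonia that a pure asparagine standard lacks. Both are consumed before asparaginase is added, so they drop out provided that the absorbance has settled. As a rough guide, grain at 5 mmol/kg gives 100 nmol per aliquot and an absorbance change near 0.27, so your rise would be about 0.13. Leftover reaction on that scale would be obvious as a falling baseline. Very rich extracts could exhaust the NADPH and need diluting, but that would understate the rise.

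The likeliest explanation is therefore a real environmental effect with a genotype-by-environment interaction. My first suspect would be sulphur shortage, especially with ample nitrogen, because it drives asparagine accumulation and varieties differ in sensitivity. Heat, drought, disease or pre-harvest sprouting could also contribute. Check fertiliser and weather records, and measure grain sulphur and nitrogen, where an N:S ratio above about 17:1 would suggest deficiency.

Keep that trial in the analysis, and examine variety, site, year and their interactions on a log scale to separate proportional rises from real differences in sensitivity. Shortlist varieties that stay low across all six trials, particularly the high one, then retest them with low and adequate sulphur and confirm baking quality and acrylamide formation.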